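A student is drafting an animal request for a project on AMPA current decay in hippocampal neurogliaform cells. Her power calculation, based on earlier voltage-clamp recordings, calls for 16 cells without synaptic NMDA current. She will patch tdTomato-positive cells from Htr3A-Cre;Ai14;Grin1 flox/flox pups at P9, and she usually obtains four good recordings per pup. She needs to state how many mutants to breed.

**What is wrong with requesting four pups?** Only about a quarter of labeled cells lose all synaptic NMDA current with this driver. She needs 16 ÷ 0.25 = 64 recordings, or 16 pups.

**Could she economize by waiting until P20?** No, the yield stays similar. Nor can she borrow the nearly complete loss of Nkx2.1-Cre. Her fraction is provisional and needs its own pilot.

**Which recordings count?** She should measure every cell's NMDA/AMPA ratio and count those at zero. The half within the control range become within-slice controls.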